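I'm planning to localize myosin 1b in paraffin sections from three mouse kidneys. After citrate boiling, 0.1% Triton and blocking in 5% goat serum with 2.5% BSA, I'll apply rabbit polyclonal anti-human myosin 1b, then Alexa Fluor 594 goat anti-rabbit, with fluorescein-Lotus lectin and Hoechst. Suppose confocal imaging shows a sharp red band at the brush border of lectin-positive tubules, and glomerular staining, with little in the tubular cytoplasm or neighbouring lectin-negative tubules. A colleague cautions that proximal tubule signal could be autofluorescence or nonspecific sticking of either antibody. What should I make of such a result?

Let's ask what indirect immunofluorescence relies on. It works most cleanly on thin, dim specimens such as cultured cells, with little endogenous immunoglobulin and nothing especially sticky. Fixed kidney departs from that ideal, because proximal tubules are autofluorescent, contain reabsorbed protein and carry densely packed apical membrane.

We can take autofluorescence first. It comes largely from mitochondria, lysosomes and fixation products throughout the cell body, and it is usually weaker in red than in green. To explain our image, it would have to be bright in the microvilli while sparing the cytoplasm where its sources lie. That is a poor fit. Spillover from the fluorescein lectin would have the right location, but fluorescein is barely excited by the laser used for Alexa 594, so sequential scanning makes it negligible.

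Next we consider sticking. The troublesome case of an anti-mouse secondary on mouse tissue doesn't arise with a rabbit primary, and we have no biotin step to pick up the kidney's endogenous biotin. Goat serum and BSA should suppress most general adsorption. Brush borders can still bind antibodies nonspecifically, but that would have to produce a strong band, plus glomerular staining, while leaving the other protein-rich structures dark. It is possible, though less likely than real binding. Myosin 1b is well conserved between human and mouse, and a motor linking actin to membranes fits both microvilli and glomerular cells.

So we should read this as myosin 1b most likely concentrated at the proximal tubule brush border and also present in glomeruli. Sections without primary and with matched nonimmune rabbit IgG, imaged at the same settings, would address your colleague's caution directly, and we expect both to lack the band. Knockout tissue or an independent antibody would confirm the isoform.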